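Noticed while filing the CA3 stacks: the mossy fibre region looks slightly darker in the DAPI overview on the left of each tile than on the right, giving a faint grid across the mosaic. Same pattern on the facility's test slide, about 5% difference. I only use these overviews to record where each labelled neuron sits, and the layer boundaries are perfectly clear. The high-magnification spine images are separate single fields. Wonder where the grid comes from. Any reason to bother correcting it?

There's no reason to correct it for what you're doing. The grid is ordinary shading, meaning that the microscope illuminates or collects light slightly unevenly across the field. A left-to-right gradient usually comes from a small misalignment in the light path, and tiling puts the dim edge of one field beside the bright edge of the next, which makes even 5% easy to see. Finding the same pattern on the test slide shows that it comes from the instrument and not your tissue or staining.

It doesn't shift the neurons or the layer boundaries, so your position records are fine. Your spine images aren't stitched, and a gradient that small wouldn't matter for counting or measuring spine shapes anyway.

If you later want an overview for a figure, or need to compare intensities across it, apply a flat-field correction before stitching. You can use an image of a uniform fluorescent slide taken with the same objective, zoom and channel, or let the BaSiC plugin in Fiji estimate the shading from the tiles themselves. Just keep the raw tiles so you have that option, and carry on filing.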